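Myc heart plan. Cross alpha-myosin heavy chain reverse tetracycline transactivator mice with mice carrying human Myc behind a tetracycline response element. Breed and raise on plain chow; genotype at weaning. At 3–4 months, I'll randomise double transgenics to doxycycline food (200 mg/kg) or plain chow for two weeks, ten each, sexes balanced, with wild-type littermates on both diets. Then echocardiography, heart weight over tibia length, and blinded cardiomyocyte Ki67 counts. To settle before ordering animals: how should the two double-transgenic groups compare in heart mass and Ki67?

The obvious expectation is that doxycycline activates the transactivator, Myc comes on in cardiomyocytes, and the cells grow and re-enter the cell cycle. Adult myocytes are almost all Ki67-negative, so even modest re-entry should stand out.

Leaky expression could undo this if uninduced mice made enough Myc over 3–4 months to enlarge their hearts and use up most of the response. However, this system is off without drug, and basal expression is usually a small fraction of the induced level. Both randomised groups share any leak before treatment, so it would tend to narrow the gap and could not create one. The plain-chow wild types will also reveal any baseline shift, while those on doxycycline cover the drug itself. There is no reason here to change the order.

The obvious expectation holds. Doxycycline-fed double transgenics should have a higher heart weight to tibia length ratio and clearly more Ki67-positive cardiomyocytes, with the added mass coming mainly from larger cells. Plain-chow double transgenics should sit close to wild type on both measures.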